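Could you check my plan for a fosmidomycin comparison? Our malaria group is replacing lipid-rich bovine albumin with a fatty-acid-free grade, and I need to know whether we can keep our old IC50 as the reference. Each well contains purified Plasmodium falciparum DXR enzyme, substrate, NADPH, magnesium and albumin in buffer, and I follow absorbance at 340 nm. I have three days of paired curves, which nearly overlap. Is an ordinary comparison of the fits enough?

Yes, it is. The lipid source needs special attention when fosmidomycin is tested on living parasites, which can salvage external prenols while their own synthesis is blocked. In culture, even 10% human plasma protects them, probably through geranylgeraniol, and delipidation lowers the IC50 roughly threefold. Some salvage persists in both delipidated plasma and lipid-rich albumin medium.

Your wells contain purified enzyme. There is no prenol kinase, protein prenylation or growth to rescue, so salvage cannot affect your readout. Go ahead as planned.

1. Take initial rates from the linear part of each trace and subtract the enzyme-free blank.
2. Normalize to the drug-free wells containing the same albumin.
3. Fit each curve with a four-parameter logistic model, checking that both plateaus appear.
4. Calculate log(old-albumin IC50/new-albumin IC50) for each day, then back-transform the mean and its confidence interval.

If that interval falls within your usual assay tolerance, keep the reference value. Your existing dilution range will do, and you need no prenol controls.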